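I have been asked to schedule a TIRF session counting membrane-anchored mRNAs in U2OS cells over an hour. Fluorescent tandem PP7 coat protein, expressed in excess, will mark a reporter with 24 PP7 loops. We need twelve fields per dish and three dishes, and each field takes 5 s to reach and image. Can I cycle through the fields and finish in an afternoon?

Each field would go unseen for a minute, and such gaps mislead when a signal comes and goes within them. That happens on a single PP7 loop, where the protein stays only about 3.6 s before leaving, so an intact RNA is often dark.

For that to spoil my counts, though, the whole spot must go out. With 24 loops and plentiful protein, visits overlap and the array stays lit while its occupants change. I am counting RNAs, whichever proteins happen to mark them.

I will therefore image each field once a minute and count spots as usual. Three dishes will take three hours, plus changeovers.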